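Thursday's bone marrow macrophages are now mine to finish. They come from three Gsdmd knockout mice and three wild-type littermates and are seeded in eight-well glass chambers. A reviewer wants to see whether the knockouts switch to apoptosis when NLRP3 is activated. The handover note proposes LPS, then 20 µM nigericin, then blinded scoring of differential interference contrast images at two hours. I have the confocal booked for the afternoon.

Blinding won't help if the treatment itself changes the appearance. That nigericin dose can swell knockouts that have already cleaved caspase-8 and caspase-3, most likely through osmotic imbalance. I might wrongly tell the reviewer there is no switch. I'm making 5 mM ATP the main condition. Results aren't uniform across labs, so one chamber per mouse gets nigericin as my own check. Another gets ATP plus the NLRP3 inhibitor MCC950, to show which blebbing I should discount.

LPS goes in at 10:00, at 100 ng/mL. At 11:00 I'll add the DEVD caspase reporter and 0.1 µg/mL propidium iodide (PI). After baseline frames, I'll stimulate at 13:00 and image immediately, then every three minutes until 16:00.

The pyroptotic littermate cells will become DEVD-positive too, so positivity alone won't answer the reviewer. I need PI onset minus DEVD onset for each cell. Shrunken, fragmented cells with lags clearly above the littermate range count as apoptotic, including those that leak later. Swollen cells within that range count as primary lysis, and the remainder go down as ambiguous.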